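When does a blocker give the wrong answer about its own target? Catalase is added to honey to reveal how much bacterial inhibition comes from peroxide. It can also reduce inhibition by another constituent, methylglyoxal, for reasons still uncertain, making peroxide seem more important than it is.

Bafilomycin is added to cells to catch proteins undigested in lysosomes. Given for many hours, it can leave a Golgi protein stuck upstream, probably by disturbing Golgi acidity, so lysosomal delivery seems too small. Each reagent touches two processes that shape one result.

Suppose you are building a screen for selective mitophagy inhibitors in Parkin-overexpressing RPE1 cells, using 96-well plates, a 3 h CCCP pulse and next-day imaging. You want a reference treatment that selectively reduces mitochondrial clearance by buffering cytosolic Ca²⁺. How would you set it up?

Match the parts:

- The blocker, like catalase or bafilomycin, will be a chelator.
- The intended target is Ca²⁺ signalling in mitophagy.
- The bystander, like methylglyoxal or Golgi export, is general autophagy.

As with honey, losing both contributions exaggerates the effect. Your "selective" benchmark could favour compounds that stop all autophagy.

The chelator BAPTA-AM suppresses general flux in these cells at its usual 10 µM. Start with 5 µM, which gives weaker inhibition without detectable flux impairment. Compare it with vehicle, 2.5 and 10 µM, with and without CCCP. Measure the LC3-II gained during 2 h in 200 nM bafilomycin, and adopt a dose that reduces clearance while keeping this gain near vehicle.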